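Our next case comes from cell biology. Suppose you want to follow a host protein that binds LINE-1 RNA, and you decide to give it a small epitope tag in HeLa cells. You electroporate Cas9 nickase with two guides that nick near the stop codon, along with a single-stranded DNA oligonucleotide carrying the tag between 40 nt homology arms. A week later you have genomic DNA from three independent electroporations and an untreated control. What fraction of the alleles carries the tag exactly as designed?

Before choosing an analysis, ask what molecule is being copied and by which enzyme. Two nicks and an insert may remind you of insertion by LINE-1 ORF2p from a polyadenylated RNA. There, the enzyme's liking for poly(A) and its tolerance of mismatches apparently let synthesis begin on the tail. A 13 nt primer binding site can leave the first-strand junction right only half the time, so one starts near 30 nt, stopping well short of 50 nt to preserve efficiency.

But look at our donor. It is DNA, and the cell's own homology-directed repair copies it. There is no tailed RNA template and no primer binding site to lengthen. What the tagged protein happens to bind has no bearing on how the tag arrives. So we do the standard knock-in analysis.

First, place PCR primers in the genome outside both homology arms, so that leftover donor cannot be amplified. With a tag this small, one amplicon covers the whole edit.

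Second, amplify and sequence each electroporation and the untreated control. The control shows you existing variants and the background from PCR and sequencing.

Third, filter for quality and align the reads to both the original allele and the intended one. Classify each read as unedited, perfectly tagged, imperfectly tagged, or untagged with an indel. Repair makes mistakes of its own, so a perfect read must match across the tag and both joins.

Fourth, divide perfectly tagged reads by all quality-passing reads. Do this for each electroporation, and report the mean and spread. That answers our question, with the usual caveat that an amplicon misses deletions that remove a primer site.

Finally, if the fraction is workable, isolate clones, confirm their sequence, and check by western blot that the tagged protein has the expected size. You can keep the donor as designed.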